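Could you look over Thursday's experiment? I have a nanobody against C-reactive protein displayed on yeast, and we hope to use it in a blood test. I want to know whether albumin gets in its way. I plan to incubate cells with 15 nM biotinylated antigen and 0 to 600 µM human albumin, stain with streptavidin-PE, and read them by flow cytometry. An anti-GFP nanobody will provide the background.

Add yeast displaying an unrelated C-reactive protein binder that lacks albumin affinity, and run them at every albumin concentration. Hundreds of micromolar albumin can brighten target binders while non-binders stay dark, so subtracting your anti-GFP control could leave partial competition hidden.

Use the added clone's curve as your baseline. If both binders climb proportionally and anti-GFP stays flat, report retained binding without claiming better affinity. If yours lags or falls, suspect competition. Evidence for this brightening is limited and comes from staphylococci, so let that clone show whether it happens on yeast.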